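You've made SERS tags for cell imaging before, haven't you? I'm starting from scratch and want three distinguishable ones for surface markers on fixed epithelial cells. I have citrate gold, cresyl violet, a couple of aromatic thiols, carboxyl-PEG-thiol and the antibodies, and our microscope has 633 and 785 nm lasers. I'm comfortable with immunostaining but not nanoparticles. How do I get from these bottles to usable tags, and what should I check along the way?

I have no bench experience, but I would use 50 to 60 nm gold, one reporter per batch, and 785 nm for low background. Try 633 nm if cresyl violet is weak.

Add reporter to about 0.1 to 1 µM with stirring, then carboxyl-PEG-thiol to about 10 µM, and leave overnight. Spin and wash, activate with EDC and sulfo-NHS (you will need both) in pH 6 MES for 15 minutes, and wash quickly. Add roughly 10 µg of carrier-free antibody per mL in PBS for two hours, block with BSA and wash.

Check extinction throughout: a small redshift is normal, but blue colour means aggregation. Confirm that each tag has a unique peak and survives PBS, especially cresyl violet, which PEG can displace. Stain singly before combining, including isotype and marker-negative controls.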